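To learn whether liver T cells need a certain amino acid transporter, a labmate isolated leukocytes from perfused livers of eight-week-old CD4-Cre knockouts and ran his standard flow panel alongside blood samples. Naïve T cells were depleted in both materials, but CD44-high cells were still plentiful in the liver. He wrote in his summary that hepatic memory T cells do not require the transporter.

That conclusion is premature, because the liver cells may still have the gene. When mutant T cells dwindle, the few that Cre missed can proliferate and become CD44-high, even in young animals with unremarkable CD44 profiles. He should sort naïve and CD44-high cells of both CD4 and CD8 lineages, including the liver populations themselves, and distinguish floxed from deleted alleles by genomic PCR. Blood cannot stand in for liver. If the liver cells are undeleted, the finding is that mutants failed to persist or compete. Only confirmed deletion would keep his interpretation open.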